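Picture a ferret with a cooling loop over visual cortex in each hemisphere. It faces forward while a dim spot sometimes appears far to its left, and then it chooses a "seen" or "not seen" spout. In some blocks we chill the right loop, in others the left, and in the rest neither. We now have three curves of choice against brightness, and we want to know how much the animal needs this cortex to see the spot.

You may want to call the left loop a control. But whether you use cold or light, shutting down one hemisphere can tilt the decision, possibly by unbalancing competing circuits downstream. Cooling opposite the spot can favor "not seen", while cooling on the same side can favor "seen", even with a blank screen. Subtract those curves and you count both biases as blindness. Compare right cooling with warm blocks and you still count one.

So add blocks with both loops cold, each at its usual temperature, and record to confirm equal suppression. For all four conditions, fit the log odds of "seen" as b0 + b1 × brightness. The intercept measures bias, and the slope measures sensitivity.

Now look at the intercepts and the blank trials. Do the single loops move them in opposite directions, and do both together restore the warm values? You have to check, because the evidence comes from mouse whisker work and other labs' results vary. If they do, the slope lost under double cooling estimates the sensory contribution, which may be surprisingly small.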